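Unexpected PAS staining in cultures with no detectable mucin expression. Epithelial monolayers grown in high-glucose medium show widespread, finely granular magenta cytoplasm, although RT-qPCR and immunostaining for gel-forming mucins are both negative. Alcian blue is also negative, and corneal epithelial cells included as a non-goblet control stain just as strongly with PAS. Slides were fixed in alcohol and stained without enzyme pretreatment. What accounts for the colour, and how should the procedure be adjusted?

The colour is almost certainly glycogen. PAS detects carbohydrates that periodic acid can oxidize to aldehydes, so it is not specific for mucin. Epithelial cells, particularly corneal cells, accumulate glycogen in high-glucose medium, and alcohol fixation preserves it well. Fine granules throughout the monolayer also fit, whereas goblet cell mucin usually forms a dense mass in individual cells.

Add a diastase digestion before the periodic acid step. Rehydrate duplicate slides and treat one with fresh alpha-amylase or malt diastase, about 0.5% in phosphate buffer at pH 6 to 7, for 20 to 30 minutes at 37°C. Incubate the other in buffer alone. Rinse, then stain them together with 0.5% periodic acid for 5 minutes and Schiff reagent for 15 minutes, rinsing between reagents and washing for 5 to 10 minutes afterwards. Include glycogen-rich liver to show that digestion worked, and conjunctiva or intestine to show that mucin survives. Coated slides and gentle washes help, because digestion can loosen monolayers.

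Loss of colour with the enzyme confirms glycogen. If both the cultures and the liver remain positive, replace the enzyme or extend digestion to an hour. If the liver clears but the cultures do not, run a slide without periodic acid. Colour on that slide indicates background from existing aldehydes or deteriorated or poorly rinsed Schiff reagent, while a blank slide points to other glycoconjugates, such as lysosomal or membrane glycoproteins.

For future goblet cell counts, use PAS with diastase routinely and score only cells with a distinct mass of resistant granules, confirmed by MUC5AC immunostaining or Alcian blue at pH 2.5. There is no need to change the culture medium just to correct the stain.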